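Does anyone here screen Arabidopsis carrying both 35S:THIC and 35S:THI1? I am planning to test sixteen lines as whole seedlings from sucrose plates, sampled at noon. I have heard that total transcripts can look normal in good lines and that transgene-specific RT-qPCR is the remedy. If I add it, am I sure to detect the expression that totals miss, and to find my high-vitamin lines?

Yes, it will reveal expression that totals miss, but it cannot promise high vitamin content. Under your conditions, THIC and THI1 totals can stay close to wild type while the transgenes are active and free thiamin goes up more than tenfold. The leading explanation is that the plant dials back its native copies. The assay works without relying on that explanation, since it detects the introduced transcript directly.

For each gene, use primers spanning a transcribed junction found only in your construct. Make sure wild type gives no signal, include controls without reverse transcriptase, and run the total assay alongside.

Then use LC-MS/MS to measure free thiamin, thiamin monophosphate and thiamin pyrophosphate individually. Add their molar amounts for total B1. Free thiamin is only around 3% of the wild-type pool, and even a good line reaches only about three times the normal total. A line can also gain thiamin, lose pyrophosphate and end up no richer.

Keep all the expressers among your sixteen, and let measured total B1 pick the winners.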